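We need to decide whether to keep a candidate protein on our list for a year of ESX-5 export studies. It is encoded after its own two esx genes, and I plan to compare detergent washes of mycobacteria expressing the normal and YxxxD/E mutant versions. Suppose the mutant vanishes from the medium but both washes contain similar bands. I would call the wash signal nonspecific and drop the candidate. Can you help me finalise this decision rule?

That rule could discard a real substrate. Loss from the medium with persistence in a Genapol wash is exactly how the motif mutant of one ESX-5 substrate behaves in Mycobacterium marinum. Deleting its upstream esx pair removes the detectable signal from both fractions while leaving protein in the cells. Allow for the same separation in your candidate. Build the pair deletion, blot its cells, supernatant and extract beside those of the intact construct, and keep the candidate listed until you have compared those washes at matched cellular protein levels.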